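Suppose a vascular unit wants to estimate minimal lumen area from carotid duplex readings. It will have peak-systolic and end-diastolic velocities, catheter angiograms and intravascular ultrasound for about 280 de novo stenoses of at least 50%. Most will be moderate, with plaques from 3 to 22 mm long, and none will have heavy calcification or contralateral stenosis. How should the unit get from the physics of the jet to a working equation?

Record total lesion length and test it alongside area, while keeping validated velocity criteria for grading.

Begin with conservation of flow: mean velocity equals Q/A, where Q is flow and A is lumen area. A smaller opening therefore suggests a faster jet. A longer narrowing adds resistance, which suggests slower flow, but resistance alone does not determine jet speed. In these stenoses, longer lesions can show slightly higher Doppler velocities, more clearly from a tentative cutoff of roughly 7 mm. Length may contribute, or long plaques may just be tighter or more irregular. The length term must therefore be fitted, since it cannot be deduced.

First, measure total length L, in mm, in diastole and in the angiographic view where it is longest. Take A, in mm², from intravascular ultrasound, because assuming a circle from angiographic diameter can nearly halve it.

Next, fit peak-systolic velocity (PSV) and end-diastolic velocity (EDV), in m/s, against L/A. Starting formulas from one scanner, which may not transfer, are:

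PSV = 0.31 × L/A + 2.02

EDV = 0.12 × L/A + 0.63

The ratio fits better than area alone, but possibly only because it contains 1/A. Results also differ between labs, so separate the terms in your own cases:

log PSV = a + b log A + c log L

Require a clearly positive c, better grading than velocity alone in held-out patients, and agreement between duplex and angiographic lengths.

If those checks pass, first try inverting your local fit. With slope m and intercept k, A = mL/(velocity − k). The denominator shows why the starting formulas work only for PSV above 2.02 or EDV above 0.63, and become unstable near those limits.

Better grading isn't established, and a wrong downgrade could withhold treatment. Use the estimate as a supplement only after validation. Drop it if the effect is absent or reversed, and record length without correcting if it is uncertain.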